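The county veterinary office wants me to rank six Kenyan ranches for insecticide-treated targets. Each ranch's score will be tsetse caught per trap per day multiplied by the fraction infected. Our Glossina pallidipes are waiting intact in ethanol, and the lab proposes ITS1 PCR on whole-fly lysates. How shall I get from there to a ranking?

Whole-fly lysates include abdomens, where hands-on experience says an infected meal can register for up to eight days, versus about one in heads. A ranch could climb my ranking just because its flies have lately swallowed parasites. I'll ask the lab to extract only heads with proboscises, which should lessen that distortion, and to keep the abdomens. Since a band doesn't prove that a fly can transmit, I'll multiply catch rate by the head-positive fraction and rank the ranches on "flies with detectable trypanosome DNA per trap per day".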